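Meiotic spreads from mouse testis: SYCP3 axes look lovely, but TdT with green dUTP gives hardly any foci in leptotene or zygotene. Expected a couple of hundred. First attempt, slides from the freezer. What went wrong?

Probably the method is too insensitive. Each meiotic break offers only two 3′ ends, on tails coated with RPA, DMC1 and RAD51, so direct fluorescent tailing gives little signal.

Stain one slide from the batch for DMC1 or RPA2, and run TdT on another after DNase I treatment.

- If both work, the problem is sensitivity or access. Try BrdUTP with antibody detection and a brief, mild proteinase K digestion, checking that SYCP3 survives. Natural dNTPs can also outcompete green dUTP, leaving ends dark. Using 50 µM dye-dUTP with 10 µM total dNTPs for 12 hours at 37°C may help, checked against a no-TdT slide.
- If the DNase slide is blank, replace the enzyme and cobalt buffer, and rinse out PBS before tailing.
- If DMC1 or RPA2 is poor too, suspect storage and make fresh spreads, since SYCP3 tolerates freezing unusually well.

If you just need break numbers, count DMC1 foci, the standard proxy, which should give your couple of hundred in early zygotene.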